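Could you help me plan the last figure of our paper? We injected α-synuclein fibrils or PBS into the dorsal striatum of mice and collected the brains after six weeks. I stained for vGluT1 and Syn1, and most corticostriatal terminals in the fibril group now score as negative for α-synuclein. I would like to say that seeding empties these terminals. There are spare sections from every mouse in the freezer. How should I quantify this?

First, stain adjacent sections from every mouse for vGluT1 and a C-terminal α-synuclein antibody, such as Syn9027. Aggregation may hide Syn1's epitope, residues 91–99, so your negative terminals could still contain protein.

Fix each antibody's threshold from its own negative control, and average within mice. Report both positive fractions, but build the figure around both intensity losses, calculated as 100 × (1 − seeded mean / PBS mean). Counts can differ sharply between antibodies even when intensities roughly agree. If both signals fall, claim depletion. Loss seen only with Syn1 may be masking and cannot justify the word "empty."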